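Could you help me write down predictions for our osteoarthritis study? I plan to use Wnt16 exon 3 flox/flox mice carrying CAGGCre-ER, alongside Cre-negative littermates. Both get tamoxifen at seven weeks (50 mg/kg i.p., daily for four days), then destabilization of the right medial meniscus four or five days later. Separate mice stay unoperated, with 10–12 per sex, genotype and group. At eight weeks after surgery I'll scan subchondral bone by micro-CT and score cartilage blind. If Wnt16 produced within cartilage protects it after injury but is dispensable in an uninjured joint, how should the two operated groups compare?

CAGGCre-ER deletes throughout the body, including in chondrocytes, and four tamoxifen doses followed by a four- or five-day gap should substantially reduce Wnt16 before injury. Both genotypes receive tamoxifen, so its effects on bone and cartilage are shared.

Could losing Wnt16 from bone change the prediction? Its main skeletal role is maintaining cortical bone, and some thinning may appear, which your unoperated knockouts will reveal. There is little reason to expect that to cancel the loss of a protective signal in cartilage. It limits how firmly you can attribute a difference to cartilage-derived Wnt16, but leaves the predicted direction intact.

Under your hypothesis, unoperated cartilage should score low in both genotypes. Surgery should damage both, generally more in males, so compare within sex. Subchondral sclerosis may accompany the damage, although its genotype difference is less predictable.

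At eight weeks, operated knockouts should have higher cartilage scores than operated Cre-negative littermates, with more proteoglycan loss, fibrillation and erosion, chiefly on the medial tibial plateau and femoral condyle.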